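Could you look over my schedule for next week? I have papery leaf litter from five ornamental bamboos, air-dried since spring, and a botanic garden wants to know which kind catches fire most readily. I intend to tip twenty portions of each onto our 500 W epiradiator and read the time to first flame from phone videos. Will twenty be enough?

An ignition delay arises while a leaf heats enough to release flammable gases. Papery litter touching that disc may get there instantly, leaving nothing to compare however many portions you burn.

Slow the heating first. Put the litter on wire mesh 1 cm above the disc, where a thermocouple should read 370–400 °C before loading. Aim for delays of a few seconds. This recipe rests on sparse evidence from grass leaves, so check that your thinnest litter clearly outlasts placement and your thickest still flames. Adjust the height, fix it, and then choose replication from the scatter.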